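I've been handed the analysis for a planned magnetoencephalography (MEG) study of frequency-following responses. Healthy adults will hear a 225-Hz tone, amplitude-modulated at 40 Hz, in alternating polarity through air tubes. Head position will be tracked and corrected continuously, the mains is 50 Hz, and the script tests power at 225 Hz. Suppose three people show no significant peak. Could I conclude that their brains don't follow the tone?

Most people would blame head movement first, but continuous correction should cover that. What bothers me is that one fixed gate decides who is positive before anyone looks at the rest of the data. A gate designed around common cases tends to shut out the uncommon ones. Genome software does this when a default read-depth filter discards a large, real deletion that is visible in the aligned reads.

My gate is the 225-Hz bin, and my unexamined evidence lies at the sidebands, 185 and 265 Hz. Locking to either is still following the tone. So I might describe three normal responders as lacking a response.

In EEG, a healthy listener can pass at a sideband while failing at the carrier, possibly through cancellation between generators. MEG weights those generators differently, so I can only suspect it here, and must look. Neither sideband coincides with a mains harmonic. I'll fix all three targets now, subtract the polarity averages, and transform an unpadded one-second window. For everyone, a response will count if any target exceeds its neighbouring noise at 0.05/3, with a clamped-tube run to check leakage. If those three pass at a sideband, I'll report them as responders and name the frequency. Otherwise I'll review noise and trial counts, and write only "not detected".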